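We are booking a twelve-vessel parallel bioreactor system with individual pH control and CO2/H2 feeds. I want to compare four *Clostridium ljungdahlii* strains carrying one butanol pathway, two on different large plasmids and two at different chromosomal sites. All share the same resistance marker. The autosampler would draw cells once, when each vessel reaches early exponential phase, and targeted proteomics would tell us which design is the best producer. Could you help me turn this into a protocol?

Your autosampler fires only in early growth, when plasmid and chromosomal strains can be hard to tell apart. For the Hex#15 butanol and hexanol pathway in this organism on CO2/H2, totals that start out similar can differ nearly threefold by stationary phase, in favor of the integrated strain. That pattern is established for one integration site. It won't rank your two sites or your two plasmids, but it is good reason to add a later draw and measure production directly.

1. Begin with a pilot of all four strains. Log optical density, pH and products to learn when each one plateaus.
2. Assign three vessels to each strain and run them together. Give all twelve the same gas supply, pH program and antibiotic, including the integrated strains, so that treatment is not confused with design.
3. Program one draw in early exponential phase and another at each strain's entry into stationary phase. A shared clock time could catch them in different growth states. Allow 15–50 mL per draw, with more for dilute cultures, and choose a working volume that accommodates both.
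4. Chill each sample, then centrifuge at 4 °C for 10 minutes at 4,000 × g. Bank the cells at −80 °C and keep the liquid for butanol analysis.
5. Use peptide standards to express every enzyme in ng per µg of soluble protein. Examine operon subtotals as well as the pathway sum, which can mask a weak operon. Measure a native enzyme too, allowing that it may change.
6. Work out each late-to-early ratio. Follow a value clearly below one with tests for plasmid loss or deletions, but leave that strain in contention.
7. Keep the vessels running until butanol levels off, and measure final titers.

Advance the design with the highest final titer, using the two enzyme profiles to help account for its lead.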